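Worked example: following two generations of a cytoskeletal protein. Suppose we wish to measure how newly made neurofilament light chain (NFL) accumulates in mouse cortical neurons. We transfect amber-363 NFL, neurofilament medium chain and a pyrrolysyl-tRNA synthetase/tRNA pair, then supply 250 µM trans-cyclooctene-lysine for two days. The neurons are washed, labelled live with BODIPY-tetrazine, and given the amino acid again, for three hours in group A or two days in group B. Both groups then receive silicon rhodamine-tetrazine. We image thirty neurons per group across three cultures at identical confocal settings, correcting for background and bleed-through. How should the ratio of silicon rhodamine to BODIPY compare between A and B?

An NFL molecule made during the first two days carries one reactive lysine analogue and joins a long-lived filament network. When BODIPY-tetrazine enters the neuron, that site reacts rapidly and covalently, becoming unavailable to the second dye. Molecules made after the amino acid returns carry fresh sites and accumulate until silicon rhodamine arrives.

Some old molecules could escape BODIPY and later be counted as new. However, both groups receive the same first labelling, so this adds a similar baseline to each. It would obscure the difference only if the leftover pool greatly exceeded two days of synthesis, which is unlikely with a permeant dye and such fast chemistry. It matters mostly for interpreting the small signal in A.

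The neuron also experiences washes and dye exposure, and residual tetrazine may consume some fresh amino acid. These effects should be brief, and resupply at 250 µM should overwhelm the residual dye. Expression from the plasmids should continue over the following two days.

The silicon rhodamine to BODIPY ratio should therefore be clearly higher in B. Any turnover of old NFL will raise it further. The increase need not match the sixteenfold difference in time, because baseline labelling, turnover and changing expression all contribute.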